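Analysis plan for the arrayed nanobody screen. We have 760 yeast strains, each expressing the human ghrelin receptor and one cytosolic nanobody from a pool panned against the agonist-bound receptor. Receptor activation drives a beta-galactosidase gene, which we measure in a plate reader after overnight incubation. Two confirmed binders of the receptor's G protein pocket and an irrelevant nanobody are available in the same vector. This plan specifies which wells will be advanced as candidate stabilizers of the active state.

The direction of a hit will be set by the controls. Advancing only weak wells, on the grounds that binders compete with G protein, could discard the best clones. Human receptors often reach the yeast surface poorly, and a coexpressed stabilizer can apparently chaperone more of them there. Below reporter saturation:

Output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor.

Agonist-driven output can therefore rise twofold to more than tenfold with no basal increase, although other receptor-nanobody pairs show inhibition.

1. We will titrate agonist on both known binders and the irrelevant control, checking that the readout is unsaturated.
2. We will calculate (binder − background)/(control − background) separately at zero and maximal agonist.
3. If the benchmarks enhance, we will advance strong wells with agonist present, using the cutoff that best separates benchmarks from controls, loosened to retain twofold enhancers. If they inhibit, we will advance weak wells. If they disagree or are uninformative, we will keep both extremes as separate groups.
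4. Enhancers must stay at control baseline without agonist, which excludes constitutive activators.
5. An enhancer will count as a hit if retransformation gives reproducibly higher maximal output and unchanged basal output. The starting threshold is twofold, adjusted for control variability.
6. We will measure surface receptor with and without nanobody, using a small luciferase fragment on the receptor's extracellular end and its complement anchored in the periplasm. Chaperoning predicts that surface gains track signaling gains and that the irrelevant nanobody does nothing.
7. We will test specificity with an unrelated receptor and conformational preference with an agonist-affinity shift, since signal strength proves neither.

Evidence for enhancement is narrow, chaperoning rests on correlation, and the selection scheme is inferred from individual clones. We will therefore remeasure direction and magnitude whenever the construct changes.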